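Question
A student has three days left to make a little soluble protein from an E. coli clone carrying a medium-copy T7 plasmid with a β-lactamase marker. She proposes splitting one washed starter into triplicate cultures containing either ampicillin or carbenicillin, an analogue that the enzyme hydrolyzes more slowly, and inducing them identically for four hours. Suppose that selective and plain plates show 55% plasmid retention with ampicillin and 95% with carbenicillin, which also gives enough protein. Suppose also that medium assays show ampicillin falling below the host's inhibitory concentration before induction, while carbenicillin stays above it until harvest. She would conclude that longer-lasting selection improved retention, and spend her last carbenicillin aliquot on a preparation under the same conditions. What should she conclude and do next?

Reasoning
Her reasoning depends on the antibiotic remaining in the medium long enough to suppress cells that lose the plasmid. With β-lactamase that often fails, because resistant cells destroy the drug for their neighbors too. Carbenicillin can also be exhausted in a dense culture, so its slower hydrolysis would not be enough to go on. Here, though, she has measured it, and it stays above the inhibitory concentration until harvest, while ampicillin falls below it before induction.

Could the cultures have differed from the outset? One starter supplied both arms, so they began with the same proportion of plasmid-bearing cells, and washing reduced any enzyme carried over. Induction was identical, and with triplicates, a gap between 55% and 95% is unlikely to come from one odd flask.

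The plates deserve a closer look, because strong T7 induction is known to leave some expressing cells unable to form colonies. That could exaggerate the plasmid-free share among survivors, so 55% need not be the exact fraction in the flask. But both arms had the same induction and assay, and plasmid-free cells must still have survived to be counted, which is what loss of selection permits. It would not overturn the comparison.

Keeping the marker also does not guarantee making soluble product, since resistant cells can stop expressing or make aggregates. However, the carbenicillin cultures already give enough of the protein she needs. A larger inoculum or longer induction might exhaust the drug, but she proposes neither. Saving the last aliquot, or spending it on further controls, would use up her three days without any likely change in the decision.

She can be quite confident that longer-lasting selection improved retention under these conditions. She should use the remaining carbenicillin and run the preparation just as she tested it.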